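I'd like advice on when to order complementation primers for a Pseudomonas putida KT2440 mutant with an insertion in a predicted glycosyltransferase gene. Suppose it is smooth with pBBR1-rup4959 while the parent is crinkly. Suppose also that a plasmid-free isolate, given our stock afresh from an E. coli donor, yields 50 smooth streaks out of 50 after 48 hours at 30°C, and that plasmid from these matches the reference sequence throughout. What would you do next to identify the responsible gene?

Crinkling in this assay needs both a functional rup4959 plasmid and a host that can respond to it. A smooth colony is therefore ambiguous while its plasmid is unexamined, especially after electroporation, the route after which rearrangements of some such constructs have been reported.

In the case you describe, that ambiguity is gone. The phenotype would have returned across many clones with a fresh plasmid of the correct sequence, and the parent shows that the construct works. A chromosomal cause is the right reading, and another round of plasmid replacement would add nothing.

Proceed with ordinary complementation. Clone the wild-type glycosyltransferase gene with a suitable promoter into a compatible vector with a different marker, or place it at a neutral chromosomal site. Streak the complemented mutant beside an empty-vector mutant control and the parent, all carrying the rup4959 plasmid. Compare them on selective LB after 48 hours at 30°C. Restored crinkling supports the gene assignment, whereas absent or doubtful rescue leaves it open. With the results you describe, order the primers.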